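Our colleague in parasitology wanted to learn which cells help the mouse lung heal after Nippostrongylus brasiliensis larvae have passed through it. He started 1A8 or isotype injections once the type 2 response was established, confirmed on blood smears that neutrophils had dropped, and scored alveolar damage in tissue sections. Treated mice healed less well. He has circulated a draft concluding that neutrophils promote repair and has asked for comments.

The draft may credit neutrophils with repair performed by eosinophils, which abound in these lungs, can express Ly6G, and may also be lost with 1A8. He should compare absolute lung eosinophil numbers between groups, using Siglec-F, CD11b, low CD11c and high side scatter while ignoring Ly6G. Stable numbers would support his interpretation. A decline requires an isotype-controlled anti-CCR3 experiment that preserves neutrophils and clears at least as many eosinophils. Normal healing there would favor neutrophils, while impaired healing would leave their role unsettled.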